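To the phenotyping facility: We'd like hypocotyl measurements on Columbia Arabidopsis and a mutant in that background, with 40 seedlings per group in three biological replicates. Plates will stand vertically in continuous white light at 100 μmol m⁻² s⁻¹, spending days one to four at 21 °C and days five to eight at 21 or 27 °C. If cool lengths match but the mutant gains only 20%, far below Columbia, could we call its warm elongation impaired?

A small response to one cue raises the question of whether another is holding it down, since some backgrounds make normal organisms look unresponsive. Your lighting does that to Columbia when warming starts at germination, leaving a gain of only about 20% at day four.

That problem depends on the schedule as well as the lamps, however, and your seedlings get four cool days first. With that start, continuous light at 100 supports a very strong response, and warm Columbia should be three to four times as long as its controls.

So yes, that outcome would show impaired warm-induced elongation in this assay. We'll run it as requested, and send you mean lengths, percent increases and the mutant's increase as a fraction of Columbia's.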